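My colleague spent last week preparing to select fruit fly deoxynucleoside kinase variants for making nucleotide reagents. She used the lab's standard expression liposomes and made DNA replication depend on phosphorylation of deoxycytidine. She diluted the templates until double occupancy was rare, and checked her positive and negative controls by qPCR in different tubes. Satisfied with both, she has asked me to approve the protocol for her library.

Approval should wait, because neither precaution shows that phosphorylated products stay put. Despite their charge, they may supply neighboring liposomes and weaken selection. She should try about 30 mol% cholesterol to tighten the membrane, encapsulate each control separately, and incubate the finished populations alone and mixed 1:1 with external DNase. If the negative amplifies more when mixed, suspect cross-feeding. Cholesterol is an incomplete remedy, unproven for this enzyme, so she should replicate the test with both membranes and keep the one giving better positive-over-negative amplification in the mixture with workable DNA yield.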